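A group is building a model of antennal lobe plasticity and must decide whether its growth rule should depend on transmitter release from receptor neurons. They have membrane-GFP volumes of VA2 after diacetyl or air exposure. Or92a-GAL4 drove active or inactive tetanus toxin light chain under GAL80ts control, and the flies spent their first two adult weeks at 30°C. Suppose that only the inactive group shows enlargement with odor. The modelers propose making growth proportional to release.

Question 1. Would that pattern justify the proposed rule?

It would not, because two explanations predict it. Growth might require release, or toxin-injured axons might be unable to display growth. The light chain can harm axons even when first expressed in adults, and these flies received a strong, prolonged dose from their most sensitive age. An inactive toxin removes both possibilities at once, so that comparison cannot choose between them. The model could end up encoding injury as a rule of plasticity.

Question 2. How should the group obtain suitable measurements?

They should regard warming as dosing and use as little as will block output. Flies of both genotypes grow up at 17°C and stay there for some eight days after emerging, which makes their axons more tolerant. Next come about four days at 27.5°C with diacetyl or air, followed by dissection at roughly twelve days old.

Those numbers are a starting guess drawn from one neuron class. The group should therefore sample several ages, temperatures and induction lengths, rating axons blind for beading, breakage and loss before any volumetry. Damage calls for older animals or less induction. Projection neuron imaging should then confirm that the mildest acceptable setting really prevents odor-evoked transmission.

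Question 3. How do the new volumes determine the model?

For each fly, calculate relative volume as its volume divided by the median for air-exposed flies sharing its genotype. Then compare the odor-related increase across genotypes. If enlargement survives a verified block, a rule that requires release is wrong. If enlargement disappears while axons look intact, dependence on release becomes a reasonable choice. That term should not be labeled as acetylcholine alone, since neuropeptide secretion may also be blocked. Neither outcome constrains plasticity that occurs only in the first few adult days.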